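A hasty reader assumes that the protein interaction predictor with the most accurate top guesses is best at finding new partners. Yet proteins bind themselves far more often than they bind a random other protein, so a model can win by nominating self-pairs. Only scoring the two kinds of pair separately shows which model finds partners.

In general, contestants given easier cases look more able.

**Exercise.**

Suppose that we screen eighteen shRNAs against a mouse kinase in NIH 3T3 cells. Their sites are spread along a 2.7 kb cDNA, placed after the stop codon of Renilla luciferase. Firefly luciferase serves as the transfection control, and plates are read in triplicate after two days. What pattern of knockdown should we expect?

**Solution.** The hairpins share a reporter, but each works at a different place in it. Whenever circumstances contribute to a score, the favourably placed collect credit for ability. Here the hairpins are the predictors, and a site near the reporter gene may be the easy self-pair.

The direction has to come from experience. Behind GFP, inserts of 1.5–3 kb can understate knockdown, and sites farther from the junction tend to look weaker, for reasons still unsettled. With luciferase this is only a suspicion, but watch for a loose decline along the insert, which could cost us good distal hairpins.

To check, plot knockdown against distance from the junction. Sorting existing results won't recover a hidden potency, so also divide the cDNA into fragments of about 400–650 bp. Clone each directly after the stop codon, and test every hairpin on its own fragment, against that fragment's empty-vector control. If distal hairpins gain on the others, use the fragment ranking.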